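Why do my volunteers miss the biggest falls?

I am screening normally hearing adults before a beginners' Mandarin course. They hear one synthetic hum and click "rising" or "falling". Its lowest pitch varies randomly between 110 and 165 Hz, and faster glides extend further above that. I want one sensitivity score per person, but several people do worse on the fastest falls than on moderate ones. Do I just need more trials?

Best answer: You get such data when people answer partly by how high the hum sounds. Your fastest falls start highest, so they attract "rising" clicks. Randomizing pitch makes height uninformative without stopping anyone from using it, and extra trials will only measure that bias more precisely.

Switch to an odd-one-out task. Draw one pitch range per trial and make a rise and a fall covering it exactly. Play either as the reference, then both in shuffled order, and ask which differed from the reference. Height now barely favors either answer, although success shows discrimination without proving that people can name the direction.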